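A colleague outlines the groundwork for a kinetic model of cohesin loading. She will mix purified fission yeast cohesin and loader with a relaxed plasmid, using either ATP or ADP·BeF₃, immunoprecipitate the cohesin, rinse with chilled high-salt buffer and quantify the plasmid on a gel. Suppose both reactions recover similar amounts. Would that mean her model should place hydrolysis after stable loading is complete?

Similar recovery would not establish that order. ADP·BeF₃ yields a gripping intermediate that encircles DNA and withstands chilled high-salt rinses, so the gel counts it as loaded. An hour at 32°C in high salt removes this intermediate, while ATP-loaded cohesin stays bound.

Add a no-nucleotide reaction and divide each washed sample in three. Measure one portion immediately, one after 60 minutes in high salt at 32°C, and one after 60 minutes in that buffer on ice. Expect warming to deplete the ADP·BeF₃ signal and spare the ATP signal. Base the model's stable loading step on the warmed portions.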